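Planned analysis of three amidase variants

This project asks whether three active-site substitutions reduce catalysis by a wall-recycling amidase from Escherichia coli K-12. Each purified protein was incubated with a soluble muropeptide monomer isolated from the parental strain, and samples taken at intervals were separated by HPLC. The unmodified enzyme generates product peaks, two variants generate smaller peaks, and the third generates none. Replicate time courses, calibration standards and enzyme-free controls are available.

Material from a parental strain can conceal a weak hydrolase when the signal depends on a cross-linked wall falling apart, as in a zymogram. In that case, a poorly cross-linked derivative of the same strain is worth trying. Our substrate is a soluble monomer, however. There is no network to hold cut material together, and cleavage yields products that HPLC measures directly. Standard rate analysis is appropriate.

We will convert peak areas to concentrations with the standards and subtract the enzyme-free background. For each replicate, we will fit the early linear part of product concentration against time and divide the slope by enzyme concentration. Relative activity will be the variant's normalised rate divided by that of the unmodified enzyme at the same substrate concentration, reported with its uncertainty.

The third variant will be reported as having no detectable activity under these conditions, with an upper bound calculated from the detection limit. We will check its folding before attributing the loss to catalysis itself. No change of substrate is needed.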